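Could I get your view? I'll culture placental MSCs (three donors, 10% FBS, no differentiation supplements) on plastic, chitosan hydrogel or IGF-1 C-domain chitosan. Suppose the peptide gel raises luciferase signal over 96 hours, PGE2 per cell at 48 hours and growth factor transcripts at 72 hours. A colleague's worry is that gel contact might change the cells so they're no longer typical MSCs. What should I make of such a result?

The useful starting point is what each comparison changes. Moving from plastic to peptide gel alters stiffness, surface chemistry and attachment as well as adding the peptide. Moving from plain chitosan to peptide chitosan leaves most of those shared, so any general effect of gel contact should largely cancel in that comparison.

For altered identity to explain the result, the peptide gel would have to convert or select a substantial fraction of the cells within two to four days, and do so more than chitosan alone. That is unlikely in ordinary serum medium without induction supplements. MSC differentiation generally takes one to three weeks with strong cues, whereas changes in growth, PGE2 and growth factor expression are normal short-term responses of cells that remain MSCs.

One effect that might not cancel is cell shape. MSCs can aggregate on poorly adhesive chitosan, and aggregation can raise PGE2. If the peptide changes attachment, part of its effect could work through that route. This would affect the explanation while remaining a real effect of the material, and a look at the cultures would reveal it.

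Luciferase also reflects metabolic state and substrate access as well as cell number. The two gels should have similar optical and diffusion properties, so a large artefact between them is unlikely. Moreover, if extra light overstated cell number and served as the denominator, it would understate PGE2 per cell.

Provided the increases hold over plain chitosan, the result supports the reading that the IGF-1 C-domain gel improves MSC growth or survival and raises PGE2 output and growth factor transcription. The colleague's worry does not overturn that. A panel showing retained CD73, CD90 and CD105 with absent CD34 and CD45 would be reasonable supporting characterization, but the conclusion need not wait for it.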